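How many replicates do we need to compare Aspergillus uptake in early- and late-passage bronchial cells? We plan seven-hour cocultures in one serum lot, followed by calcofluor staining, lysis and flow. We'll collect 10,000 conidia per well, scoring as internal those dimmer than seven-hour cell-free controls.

Replication depends on what you're counting, and you're counting failures to stain. Stressed cells often lose stainability itself. Some neurons that heavily express a delivered gene stop taking the standard neuronal stain, possibly because protein synthesis suffers, and vanish from the tally. In your wells the stressed party is the fungus, and each faint conidium becomes false uptake. More wells would only sharpen the wrong number.

Conidia outside epithelial cells can stain weakly with calcofluor, probably because germination is held back, so even your time-matched controls will inflate internalization. Build the replication around confocal z-stacks instead, with prelabelled conidia and fixed cells outlined by fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes). Score 100–200 cell-associated conidia per well as fully enclosed or surface-bound, starting with three wells per passage group in each of three independent experiments.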